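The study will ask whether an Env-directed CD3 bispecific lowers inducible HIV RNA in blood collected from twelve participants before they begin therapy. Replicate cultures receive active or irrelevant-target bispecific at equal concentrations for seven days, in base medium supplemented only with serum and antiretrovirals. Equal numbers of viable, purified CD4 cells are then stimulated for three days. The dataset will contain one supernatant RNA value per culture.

The primary comparison will be active bispecific (T) against matched control (C) within each participant.

We considered whether vehicle and agonist-only arms were needed to interpret it. They matter when cells first receive a stimulating agent such as a PKC agonist, which can lower the subsequent response by itself and may conceal a bispecific's contribution. Our seven-day medium contains no such agent. We will therefore use the two planned arms, with no grouping by agonist effect.

For each participant, we will first verify that C lies far enough above the quantification limit for a reduction to be visible. We will calculate percentage reduction as 100 × (1 − T/C) from replicate medians and compare the cultures with a rank-sum test. Across participants, we will summarize log(T/C) and apply a signed-rank test.

Every participant will be reported, with values near the limit identified. A null result with adequate control signal will be read as no detectable reduction under these conditions. A decrease will be reported as lower inducible RNA, which alone does not establish killing.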